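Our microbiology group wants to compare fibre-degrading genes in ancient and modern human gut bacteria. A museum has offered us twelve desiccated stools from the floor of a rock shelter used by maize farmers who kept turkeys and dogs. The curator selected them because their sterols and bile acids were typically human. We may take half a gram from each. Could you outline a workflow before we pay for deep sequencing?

Spend a little on identifying each stool's producer first. A specimen can have typically human lipids yet be dominated by dog DNA. If you included canine stools, you could mistake a difference between host species for a change in human gut bacteria. Screen all twelve, whatever their appearance.

1. Remove the surface and take about 0.25 g from the centre. Process extraction blanks alongside, together with shelter sediment and securely attributed coprolites.
2. Bead beat for 15 minutes, then digest overnight with proteinase K at 35°C.
3. Centrifuge in binding buffer at 4°C for 6–24 hours, until clear, to remove inhibitors. Purify on silica.
4. Prepare shotgun libraries and sequence roughly 2–4 million reads from each.
5. Keep reads of at least 24 bases, remove duplicates and assign them by lowest common ancestor. Use a broad database that includes human, dog, turkey and other livestock.
6. Record the dog count D, the human count H and D/(D+H). There is no validated dividing line, so read the values against your controls.
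7. Examine each host's reads separately for short fragments and terminal C-to-T damage. Museum handling can add modern human DNA. Consider also whether dog DNA came from a meal or later contamination.
8. Check whether the bacterial community looks more human or canine. Treat this as supporting evidence, since that community is also your research subject.

Send a stool for deep sequencing as human when its authenticated DNA agrees with its lipids. If dog DNA dominates, record the disagreement, label it possibly canine and keep it out of the human set. If host DNA is unusable, label it "human-like lipid profile, producer unconfirmed."

Too little is known to predict how many you will lose. Dogs might acquire human-like lipids through shared food or eating faeces, but that is untested, and a conflict does not prove the lipids wrong.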